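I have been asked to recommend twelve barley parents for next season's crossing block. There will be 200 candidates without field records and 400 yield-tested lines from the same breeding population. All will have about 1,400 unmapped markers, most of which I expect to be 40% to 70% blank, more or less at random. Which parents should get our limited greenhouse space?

My parent list depends on predicted yields, and those depend on how I treat the blanks. A strict completeness filter would leave too few markers, while means would ignore what the other markers say about each line. With barley this sparse, random forest imputation is the default. Its advantage may be modest, but it is greatest where recovery of masked calls is weakest, so a poor R² won't change my mind.

I'll retain markers up to 70% blank and impute all 600 lines together for convenience, with no yield data. Starting from means, I'll update markers from least to most incomplete, using a 100-tree regression on the other markers and keeping fractional values. I'll allow ten passes, but fall back one pass and stop when sum((new − old)²)/sum(new²) first increases. That could take days, so I'll start early.

I won't present filled values as proof that a parent carries an allele. I'll train ridge regression on the 400 tested lines and recommend the twelve candidates it ranks highest.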